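A hasty reader would count every mosquito with malaria cysts in its gut as a future carrier. At high temperatures, however, many infections never reach the salivary glands, possibly because cysts are cleared or fail to burst.

Similarly, fly larvae with weakened hormone synthesis may molt once when fed cholesterol, probably using residual enzyme activity, and then stall. Calling this rescue wrongly implicates cholesterol supply, when the whole pathway is impaired.

Both mistakes treat a milestone as the destination, overlooking whatever fails in between.

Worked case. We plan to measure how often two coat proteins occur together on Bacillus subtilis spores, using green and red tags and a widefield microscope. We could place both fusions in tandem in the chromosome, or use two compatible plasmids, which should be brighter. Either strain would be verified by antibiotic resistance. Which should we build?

Resistance is the milestone here, corresponding to the cyst or first molt, and assembly of both tags is the destination. Assuming that one ensures the other would make labeling failures look like spores naturally lacking a protein.

Choose the chromosome. For Bacillus exosporium fusions, plasmids can leave many spores dark despite over 99% marker retention, and two plasmids give doubly labeled, singly labeled and dark spores. Single-copy integration is dimmer but labels over 90%. The cause is unsettled, and coat proteins need their own check. Integrate both fusions at the amylase locus with a terminator between them, then score each color in several hundred spores chosen in brightfield.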